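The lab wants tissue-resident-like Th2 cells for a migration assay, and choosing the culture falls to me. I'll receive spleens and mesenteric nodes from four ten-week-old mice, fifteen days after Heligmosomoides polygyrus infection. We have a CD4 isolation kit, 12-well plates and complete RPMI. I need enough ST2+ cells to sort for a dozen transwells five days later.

These cells will be midway through their development when I get them. Standard protocols begin at the beginning, and replaying an early signal is no guarantee of reaching a later state. I should ask what they still lack.

They will have seen antigen, but still need the tissue signal IL-33. My habit would be to add anti-CD3/CD28 too, yet in this model that makes ST2+ cells both rarer and fewer, by a mechanism nobody has established. I could end up unable to fill the transwells.

I'll leave the plates uncoated and omit anti-CD3/CD28, IL-4 and anti-IFN-γ. Each well gets 1.2 mL of total CD4+ cells at 0.5 million/mL, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. IL-25 and TSLP boost yield only in combination, and those cells are less well characterized, so I'll add both, at 25 ng/mL each, to reserve wells only.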